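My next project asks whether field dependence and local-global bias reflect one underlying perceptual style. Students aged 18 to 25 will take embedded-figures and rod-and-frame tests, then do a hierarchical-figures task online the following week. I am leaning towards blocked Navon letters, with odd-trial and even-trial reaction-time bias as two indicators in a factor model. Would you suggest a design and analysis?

The biggest risk is finding two factors merely because your local-global score does not last the week. In young adults, Navon reaction-time bias has a split-half of roughly 0.7 but a one-week retest of about 0.4. Your model would treat everything the halves share as style, including whatever is peculiar to that session, and could understate the link with field dependence.

1. Choose indicators by their own retest reliability. Single-match Kimchi-Palmer reaction-time bias retests near 0.7, and free-choice preference also repeats well. Keep the former even if its split-half is low, since an uncorrected value from so few trials is not an upper bound.

2. Mix 32 single-match trials, with only one matching option, at random with 32 free-choice trials, which pit a local match against a global one. Display the reference for 250 ms, clear the screen for 250 ms, and leave both options up until the answer.

3. Average the free choices, counting global as +1 and local as −1. For single matches, take the correct-trial median reaction time for local minus that for global. Omit matching accuracy and free-choice speed, which repeat poorly.

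4. If your field-dependence tests lack retest evidence, give the battery to 60-75 students twice, a week apart. Bootstrap participants 1,000 times for retest and split-half intervals. Retain scores retesting around 0.7, and revise and retest tasks around 0.3-0.4.

5. Compare a single factor with two correlated factors, and report the factor correlation with its interval. Remember that the two matching scores come from one task and may share method variance.

6. State the conclusion in terms of matching. Its bias shows little if any positive relation to Navon bias, so the answer will not cover both.

Replace the Navon halves with preference and single-match bias, and test whether those share a factor with field dependence.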